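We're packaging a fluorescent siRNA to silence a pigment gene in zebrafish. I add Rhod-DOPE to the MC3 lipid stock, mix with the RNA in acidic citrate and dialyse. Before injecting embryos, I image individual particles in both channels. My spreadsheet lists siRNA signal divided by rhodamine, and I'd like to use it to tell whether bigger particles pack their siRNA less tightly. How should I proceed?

Rhod-DOPE premixed into MC3 particles tends to measure their volume, probably because the negatively charged dye joins the RNA and cationic lipid in the core. Your ratio would then already represent packing density, and a constant value would mean equal packing. Treating rhodamine as area, and dividing the ratio by radius, would falsely halve the density with each doubling in size.

That expectation comes from mRNA particles, so verify it for siRNA.

1. Size tethered particles by scattering in 0–30% iodixanol, with silica standards and a Rayleigh–Gans–Debye fit. Keep only reliable fits.
2. If illumination is evanescent, correct all signals for its decay with height.
3. Leave siRNA-free particles out, and fit log intensity versus log radius for cargo (slope a) and rhodamine (slope b).
4. If b is close to 3, use your ratio as it stands. It varies as r^(a−b), so looser packing in big particles requires a to be clearly below b.
5. Repeat with a labelled PEG-lipid, which reports area and should give a slope close to 2.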